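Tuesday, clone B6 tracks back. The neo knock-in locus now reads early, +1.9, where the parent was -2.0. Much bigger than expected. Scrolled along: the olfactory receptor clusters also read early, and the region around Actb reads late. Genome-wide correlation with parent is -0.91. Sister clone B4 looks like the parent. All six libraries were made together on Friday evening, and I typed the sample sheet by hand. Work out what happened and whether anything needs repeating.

I almost certainly swapped B6's early and late fractions, most likely when typing the sample sheet. Olfactory receptor clusters should be late and Actb early, and a correlation of -0.91 means a good profile turned upside down. No single knock-in would do that, and a failed sort or pulldown would give a flat or noisy track.

Corrected, B6 correlates with the parent at +0.91 and the locus reads about -1.9 against -2.0. So it stays late, in agreement with B4, and the apparent shift disappears. Probably nothing needs repeating at the bench.

1. I'll compare the sample sheet with Friday's index assignments for all six libraries, then check the FASTQ names and the order in which B6's files entered the ratio calculation.
2. I'll look at each library's coverage separately. Early fractions should be rich in reads around Actb and poor over the olfactory receptor clusters. B6's supposed early library should match the parent's late one, and vice versa.
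3. I'll check for neo reads, which should be absent from the parent and mainly in the true late fraction of each clone. That confirms knock-in material, though it can't distinguish B4 from B6.
4. If I find the clerical error, I'll correct it, keep the original sheet with a dated note, and rerun from that step. Just flipping the sign isn't enough if the samples were normalised together, so I'll regenerate all three tracks.
5. If the records all agree, the swap probably happened in the tubes, between sorting and indexing. The control regions still justify relabelling, with a note. I'd repeat B6 from spare fixed cells or a fresh labelling only if its identity remains doubtful or an untraced swap would end up in a figure.

For future runs, I'll export the sheet from the bench index map and check Actb and an olfactory receptor cluster before looking at my locus. Today's working result is that the neo knock-in doesn't detectably advance timing in either clone.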